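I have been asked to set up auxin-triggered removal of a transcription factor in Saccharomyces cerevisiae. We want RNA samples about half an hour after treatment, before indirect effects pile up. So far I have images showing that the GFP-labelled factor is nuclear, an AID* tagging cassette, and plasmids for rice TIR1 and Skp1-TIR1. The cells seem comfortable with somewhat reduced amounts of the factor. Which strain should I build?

My instinct is to take the fusion, since attaching Skp1 ought to help ligase assembly and works well in fission yeast. In budding yeast, though, it can weaken degradation. I should expect plain TIR1 to clear a nuclear protein in roughly twenty minutes and the fusion to need about two hours. The price of that speed is losing perhaps a third of the protein before treatment, which the fusion largely avoids. My deadline is short and some loss is tolerable, so plain TIR1 is my choice.

That ranking rests on limited GFP reporter evidence and has no known mechanism, so I will check it on our factor.

First, I will put each receptor under the same medium-strength promoter, because strong expression encourages leak. The degron goes on a terminus the factor does not need. A Cup1 cap on its outer end may reduce basal loss, but I cannot assume another small protein would do the same.

Next, I need the identical tagged strain with no receptor, since tags alter signal by themselves. Using background-subtracted fluorescence without auxin, I will calculate leak = 1 − F(receptor)/F(no receptor).

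Then I will add 1 mM of the auxin NAA in early log phase and follow F(t)/F(0). The receptor-free strain gets NAA too, because GFP signal can dip without any targeted degradation. I will image every few minutes at first, continuing beyond two hours for the fusion. A cytosolic target would need several hours of observation. I will keep the least leaky design that clears the factor by thirty minutes.

Finally, I will compare tagged and untagged cells without auxin, looking at the factor's abundance and the transcripts it controls. Normal growth would not prove that the tag is harmless, and an already disturbed starting point would spoil the RNA comparison.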